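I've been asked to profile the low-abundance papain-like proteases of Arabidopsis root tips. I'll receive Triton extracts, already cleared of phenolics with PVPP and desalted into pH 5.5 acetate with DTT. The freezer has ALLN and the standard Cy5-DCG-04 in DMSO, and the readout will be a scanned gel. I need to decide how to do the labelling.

Phenolics would be anyone's first fear with plant material, but the cleanup deals with those.

What strikes me is that I have a membrane-crossing reagent and no membrane to cross. Compounds like this count on cellular enzymes to uncover their working form. If an extract does that slowly, the covered form remains, and it may react with the wrong proteins.

The cover here is an ethyl ester. In protease-poor malaria extracts, it can give mostly nonspecific bands, probably because a free carboxylate helps the probe sit correctly in the active site. I only suspect the same of roots, but if so, I'd overcount proteases or overlook faint ones.

So I'll prepare the free acid, treating 100 µM probe with 10 mM NaOH in 10% DMSO for one hour just before use. My first gel will have four equally loaded lanes: acid and ester at 1 µM, each with and without 30 minutes of pretreatment with 10 µM ALLN. The acid should preserve the competed bands and thin out the others. If competed bands vanish, I'll check by mass spectrometry for the expected 28 Da loss. If they persist on a cleaner background, I'll use the acid throughout.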